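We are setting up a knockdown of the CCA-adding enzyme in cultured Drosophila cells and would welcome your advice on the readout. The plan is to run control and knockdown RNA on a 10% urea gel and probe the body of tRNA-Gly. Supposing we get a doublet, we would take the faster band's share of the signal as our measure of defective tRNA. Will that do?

First find out which band has the tail. In starved insect-stage Trypanosoma brucei, tRNA-Thr missing CCA runs above its longer, intact counterpart on 8% polyacrylamide/7 M urea. Your fly tRNA could run in either order, and a wrong guess would swap defective and intact.

Deacylate with mild alkali, then compare samples with and without adapter ligation, using a splint that needs the whole CCA end. On the body-probed blot, the band that shifts is intact. If that is unclear, check ligation efficiency and sequence both bands. Only then calculate tailless/(tailless + intact).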